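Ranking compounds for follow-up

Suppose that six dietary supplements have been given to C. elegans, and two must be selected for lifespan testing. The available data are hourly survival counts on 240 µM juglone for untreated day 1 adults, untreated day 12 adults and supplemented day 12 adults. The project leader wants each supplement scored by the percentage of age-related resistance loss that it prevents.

The score depends on its youthful reference. Using median survival times, calculate:

Percentage prevented = 100 × (treated old − untreated old) / (untreated peak − untreated old).

Substituting day 1 for the peak is unsafe. Juglone resistance can increase until about day 3 before waning, and day 1 animals may die sooner than day 12 animals. The denominator then turns negative, making a helpful supplement look harmful.

Locate the peak by testing days 1, 3, 5, 8 and 12 together on one fresh plate batch, with at least three biological replicates of twenty worms per age. Include the supplemented groups. This local check matters because the reversal rests on one laboratory's work, and early trends vary elsewhere.

Confirm the shortlist with paraquat and heat, giving each its own reference age. Young worms might absorb more juglone, although that has not been tested. Protection can also develop during adulthood: in liquid, tolerance may improve to around day 6 at 42°C and day 10 in strong peroxide, where impairing feeding does not abolish the gain.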